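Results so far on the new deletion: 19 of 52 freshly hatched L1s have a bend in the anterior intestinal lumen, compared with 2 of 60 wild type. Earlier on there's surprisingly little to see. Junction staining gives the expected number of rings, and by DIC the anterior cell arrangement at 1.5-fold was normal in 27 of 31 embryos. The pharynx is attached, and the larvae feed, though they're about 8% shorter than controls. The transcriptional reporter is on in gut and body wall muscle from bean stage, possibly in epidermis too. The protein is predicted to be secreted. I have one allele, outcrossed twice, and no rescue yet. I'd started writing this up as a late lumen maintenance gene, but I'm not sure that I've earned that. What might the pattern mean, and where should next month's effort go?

You haven't earned "maintenance" yet, because that needs a lumen that forms straight and bends later. I'd first suspect failed rotation of rings int2 to int4, which can leave the anterior lumen kinked. Neither early check excludes it, since ring counts stay normal and DIC relies on nuclei, which can sit dorsal and ventral in unrotated rings. With shorter larvae and a predicted secreted protein, a matrix or elongation defect could instead buckle the gut. An overlong lumen or uneven attachment could also do it.

I'd spend the month in this order:

1. Cross in gut and general membrane markers in different colors. Reslice confocal stacks across each ring at about 395 to 440 minutes, alongside wild type. Cell boundaries remaining near the dorsal and ventral midlines mean failed rotation. Follow some from about 320 minutes to catch reversed turns.
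2. Establish that it's your gene. Start genomic rescue and two more outcrosses now, with RNAi or a second allele as independent evidence.
3. Meanwhile, measure body and lumen length in about 30 each of bent, straight and wild-type L1s. A normal lumen length in the shortest animals favors buckling, while an overlong lumen points to the gut.
4. If rotation is normal, find the onset with ERM-1::GFP or IFB-2 staining at 2-fold, 3-fold and hatching. Follow some larvae for a day, and check unanesthetized animals to see whether movement straightens the bend.
5. If rescue works, start constructs driven by elt-2, myo-3 and dpy-7 promoters, remembering that a secreted protein may rescue from any of them.

For now, you can write that the deletion strain shows a partially penetrant anterior lumen bend at hatching (37% versus 3%), with normal ring number and rotation still untested.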